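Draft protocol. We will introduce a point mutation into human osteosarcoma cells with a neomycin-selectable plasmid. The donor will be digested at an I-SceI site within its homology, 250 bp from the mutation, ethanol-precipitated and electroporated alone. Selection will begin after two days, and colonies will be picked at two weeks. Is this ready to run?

Comments. The ends meant to promote recombination are made before delivery. Anything activated early must survive the journey in that state, and exposed DNA ends probably invite degradation. Your digest could therefore cost colonies and make the locus seem untargetable.

In electroporated fibrosarcoma cells, pre-cut donor gives about a third as many colonies as donor cleaved inside the cell, and may give no targeted clones. Edits near the cut are also often lost. Your cells may differ, so check first:

1. Move the cut about 1 kb from the mutation, with homology on both sides.
2. Try 10 micrograms of circular donor with 13 micrograms of nuclear I-SceI expression plasmid in 0.8 mL.
3. Run pre-cut and uncut donor alongside, matching total DNA with empty vector.
4. Plate 500 cells from each without selection, and compare resistant colonies per viable cell before scaling up.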